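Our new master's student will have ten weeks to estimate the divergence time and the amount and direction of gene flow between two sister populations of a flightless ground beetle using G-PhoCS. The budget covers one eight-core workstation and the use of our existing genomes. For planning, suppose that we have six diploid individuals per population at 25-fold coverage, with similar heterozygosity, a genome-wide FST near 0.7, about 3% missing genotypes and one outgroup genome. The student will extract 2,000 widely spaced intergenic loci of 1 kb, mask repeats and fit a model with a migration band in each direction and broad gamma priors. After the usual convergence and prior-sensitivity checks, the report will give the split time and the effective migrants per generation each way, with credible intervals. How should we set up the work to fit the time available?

Computing time is the first thing that could sink us. Twelve diploids and an outgroup give about 26 lineages per locus, so each sweep over 2,000 loci involves a few hundred thousand local updates, mostly on very few distinct site patterns. At a guessed one to two seconds per sweep, half a million iterations would take six to twelve days. We could be out severalfold, but eight cores let replicate chains and alternative priors run together, and even a month-long batch would fit.

Is there enough signal? Without migration, an FST of 0.7 suggests a split roughly four to five times Ne generations ago. Most lineages will then coalesce within their own population, so later migrants should stand out against ancestral sharing. That eases our concern about a split too recent to separate from gene flow. At the other extreme, equilibrium would imply only about 0.05 to 0.1 migrants per generation, and a split old enough to approach that would show up as a broad, prior-sensitive estimate in the planned checks. If heterozygosity is a few per thousand bases, we also have several variable sites per locus and thousands overall. One direction may be indistinguishable from zero, which is still a useful bound.

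The data raise little concern. At 25-fold coverage heterozygotes should be called reliably, 3% missingness costs little, and similar diversity gives us no reason to expect a size imbalance to obscure direction. Short, widely spaced intergenic loci reasonably suit the model. An uncertain mutation rate will affect the split time in years, but it cancels out of migrants per generation.

We can go ahead as designed. Weeks one and two go to extracting loci and starting the model, weeks three to seven to the chains with their convergence and prior checks, and week eight to any extensions, leaving the student a fortnight to write.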